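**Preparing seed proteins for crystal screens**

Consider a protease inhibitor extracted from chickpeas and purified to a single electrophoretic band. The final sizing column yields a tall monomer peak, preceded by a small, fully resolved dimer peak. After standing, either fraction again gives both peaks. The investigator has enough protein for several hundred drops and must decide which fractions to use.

Choosing the tall peak or combining both can miss crystals, because possibly only one form crystallizes, and only when newly isolated. Scarce dimer may become dominant during cold storage. Screen part of the preparation immediately, and hold up to half, concentrated, at 4 °C. Measure the dimer's share of the two peak areas daily for at least three days, stopping if the protein deteriorates. When the share stabilizes, repeat the separation and immediately screen each form under matched conditions. Evidence for this practice is limited, so always test both species.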